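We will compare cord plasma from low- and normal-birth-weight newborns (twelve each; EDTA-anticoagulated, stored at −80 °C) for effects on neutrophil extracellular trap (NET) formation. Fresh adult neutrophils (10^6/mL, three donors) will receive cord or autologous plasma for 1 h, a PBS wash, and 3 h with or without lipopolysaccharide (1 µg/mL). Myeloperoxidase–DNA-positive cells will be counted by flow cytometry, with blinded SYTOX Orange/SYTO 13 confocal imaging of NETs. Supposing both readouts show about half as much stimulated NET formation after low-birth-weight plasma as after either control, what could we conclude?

Fewer NETs could reflect fewer functioning neutrophils, so plasma toxicity deserves consideration first. To explain a halving, a one-hour exposure would have to kill or disable roughly half the cells, and do so selectively with low-birth-weight plasma. That is unlikely, since plasma generally supports neutrophil survival and both cord groups are handled alike. Injury on that scale should also be visible in the wells without lipopolysaccharide, as cell loss, SYTOX Orange-positive nuclei or condensed apoptotic nuclei stained by SYTO 13. The planned imaging therefore addresses this concern.

EDTA carry-over is another possibility, because NET formation depends on divalent cations. Small, difficult cord collections could underfill tubes and raise the EDTA concentration. However, the wash removes most of the chelator before stimulation, and normal-birth-weight plasma contains the same anticoagulant. With stimulation in ordinary calcium-containing medium, the residual difference should be far too small to halve the response.

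Flow cytometry can also miss cells that have disintegrated or become trapped in aggregates. That would matter if it stood alone, but a matching reduction in extracellular DNA structures by microscopy makes selective loss during acquisition a poor explanation.

The supported conclusion is that pre-exposure to low-birth-weight cord plasma roughly halves lipopolysaccharide-induced NET formation by adult neutrophils, relative to either control, and that the effect persists after washing. This is consistent with greater inhibitory activity in that plasma. It does not yet identify the factor, separate birth weight from gestational age, or establish how the infants' own neutrophils behave.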